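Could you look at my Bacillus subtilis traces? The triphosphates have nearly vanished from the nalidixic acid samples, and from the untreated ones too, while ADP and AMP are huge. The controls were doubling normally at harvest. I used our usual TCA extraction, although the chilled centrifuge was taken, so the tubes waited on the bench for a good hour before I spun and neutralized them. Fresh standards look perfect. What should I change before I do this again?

Keep the extracts cold and neutralize them promptly, because that hour in warm TCA is the likeliest culprit. Triphosphates break down in warm acid, and the large ADP and AMP peaks in both arms fit loss during handling. Good standards clear the HPLC. These samples can't tell you anything reliable about nalidixic acid, so start with fresh cultures.

Next time, use ice-cold TCA at your usual concentration, extract on ice for 15 to 20 minutes, and spin for five minutes at top speed at 4 °C. Neutralize the supernatant immediately, spot a little on pH paper to confirm roughly 6 to 7, and freeze aliquots at −80 °C. If the chilled centrifuge is taken again, a two-minute spin in an ordinary microfuge, with the tubes straight back on ice, is much better than waiting. Work in small batches so every tube spends the same time in acid.

The other cause worth considering is the harvest, particularly as the loss is so complete. Bacillus subtilis loses ATP very quickly without oxygen, so pelleting, washing or leaving live cells standing can give the same pattern despite normal growth. Filter straight from the shaking flask and get the filter into cold acid within about 30 seconds. Vortex at once, since enzymes can keep working inside poorly dispersed clumps.

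Before repeating the drug experiment, make one TCA extract from untreated cells and split it. Process half promptly on ice and leave half on the bench for an hour, with an ATP standard in TCA alongside each. A good extract should have ATP several times higher than ADP and very little AMP. If only the bench half is poor, you have your answer. If both are poor but the cold standard survives, speed up the harvest and quench. If even the cold standard degrades, remake the TCA and neutralizing reagent.

Should losses persist, try putting the filters into acetonitrile, methanol and water (40:40:20) at −20 °C, then evaporating the solvent before HPLC.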